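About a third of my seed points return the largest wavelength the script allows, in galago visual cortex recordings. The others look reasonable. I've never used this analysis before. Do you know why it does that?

Most likely the fit found no peak at those seeds, so the script returned the edge of its search range. Assuming it picks the best matching wavelet at each location, a score that keeps rising with wavelength gives exactly this result. Treat those values as missing for now.

The quickest check is to plot the failed seeds on your vessel image. Then compare the maps and the curves of score against wavelength for five bad seeds and five good ones.

If the failures hug the border, large vessels or dim areas, there is too little usable signal, which is my first bet. Mask those pixels, subtract the mean of the valid region, and set everything outside it to zero so that the boundary doesn't act as one huge feature. Exclude seeds within about one wavelength of the edge.

If the maps show patches sitting on a broad gradient, shared activity or uneven illumination is swamping the pattern. High-pass filter the images before computing any correlations, by subtracting a Gaussian-blurred copy with a sigma around the expected spacing. Check that this barely moves your good seeds, since aggressive filtering can impose a spacing of its own.

If the patches are clear but widely spaced, the range may simply be too narrow, especially if the good values also crowd the limit. Check the pixel size after binning, then search from about half to twice the spacing you measure by hand. For galago V1 orientation domains, 0.3 to 1.5 mm is a reasonable start. A real peak stays put when you raise the ceiling, whereas a failed fit tends to follow it upward.

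If even the good seeds lack obvious repeating patches, their values may come from fitting the mask's outline. Fill each animal's mask with a constant correlation and run the identical fit, using a smooth decay with matched noise instead if you subtract the mean. If the real values match this control across animals, you haven't established a spacing.

Any seeds that still fail may have no periodic pattern around them. Leave them out and report the fraction excluded. If that remains large, use the first side peak of the spatial autocorrelation over your cleanest region to get one spacing per animal.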